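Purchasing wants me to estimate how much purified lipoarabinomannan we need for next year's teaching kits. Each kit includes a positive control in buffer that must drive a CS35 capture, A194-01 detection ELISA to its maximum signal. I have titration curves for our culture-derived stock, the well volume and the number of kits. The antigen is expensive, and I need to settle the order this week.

I should deacylate some stock and retitrate before ordering. Esters probably hide many arabinan epitopes, so my existing curves could overstate our needs about eight- to tenfold. I'll try 0.25 N NaOH for two hours at 37 °C, neutralize, desalt, and compare against mock-treated LAM at equal carbohydrate. The anchor's fatty acids will go too, which is acceptable because these kits capture with antibody instead of adsorbing LAM to plastic. If the shift holds, I'll order the treated saturating concentration times total control volume, divided by fractional recovery, plus a reserve.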